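Dear colleague,

One inactive X chromosome can look like more than one in Hi-C, a method that sequences DNA contacts. Counting every read exaggerates its abundance, possibly because its folding alters the recovery of internal contacts. Counting only contacts between chromosomes is the safer course.

Dopamine transporter scans have a comparable trouble. Fitting a small head to a template overenlarges the striatum, so a fixed quota of bright voxels captures only its core and overstates binding. In the scans, and perhaps in Hi-C too, structure leaks into a measure of amount. This brings me to your project.

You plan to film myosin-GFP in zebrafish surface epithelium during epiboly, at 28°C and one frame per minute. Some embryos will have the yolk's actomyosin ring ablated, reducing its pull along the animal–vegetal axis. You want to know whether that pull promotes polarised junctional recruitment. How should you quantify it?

Your groups will probably differ in structure too, with junction alignment standing where folding and head size stood. If you project polarity onto the animal–vegetal axis, intact embryos may seem to recruit more just because their bright junctions point that way.

In flies, tissue-scale pulling can reorient myosin-rich junctions and boost the projected value without extra myosin. Other labs' findings are mixed, so check your fish by plotting orientations in both groups. You needn't discard data or find a size correction. Fit each cell's junction intensities against angle as m + a·cos2θ + b·sin2θ, and take A = √(a² + b²) before any averaging. Analyse alignment on its own, and judge recruitment from A and its rate of change, counting each embryo once.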